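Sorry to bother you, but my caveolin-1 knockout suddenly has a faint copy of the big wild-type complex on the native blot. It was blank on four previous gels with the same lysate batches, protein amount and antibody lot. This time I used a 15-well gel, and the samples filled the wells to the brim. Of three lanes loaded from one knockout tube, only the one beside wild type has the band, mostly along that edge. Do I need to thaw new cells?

No, you don't need new cells. This is almost certainly wild-type sample spilling into the neighbouring well. Contaminated cells or lysate would put the band in all three lanes from that tube, whereas yours appears in one, on the side facing wild type. The two blank lanes and four earlier gels all say the knockout is fine.

For a clean blot, rerun the same lysates with a few loading changes:

1. Fill the wells no more than about two thirds. The easiest way is to return to your previous comb. If you need 15 wells, aim for roughly 10 µL in a 1 mm mini gel, using less make-up buffer or slightly less protein in every lane.
2. Leave a lane between wild type and knockout, filled with the same volume of sample buffer and detergent so that the neighbouring lanes run straight.
3. Pull the comb slowly, rinse the wells and check the dividers, since a torn or lifted one can cause the same leak.
4. Load slowly with gel-loading tips, knockout first. Make sure the samples contain 5 to 10% glycerol so that they sink, then start the run promptly without moving the tank.

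If this is blue native PAGE, load with clear running buffer in the wells and add the blue cathode buffer gently afterwards, which makes overflow much easier to see.

You can still use the two clean knockout lanes as negative controls for this experiment. For a figure or quantification, use the rerun, because the wild-type lane lost a little sample and other full wells may have mixed too.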